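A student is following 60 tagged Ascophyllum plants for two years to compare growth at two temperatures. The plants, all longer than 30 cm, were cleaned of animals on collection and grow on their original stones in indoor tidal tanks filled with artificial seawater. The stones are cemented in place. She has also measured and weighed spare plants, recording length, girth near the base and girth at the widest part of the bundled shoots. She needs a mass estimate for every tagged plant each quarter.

**1. When does the widest girth become unsuitable for following a plant over time?**

It becomes unsuitable where mussels can settle in the canopy. Their shells enlarge the bundle, and their byssus threads fasten shoots so that freeing them causes breakage. Under those conditions, girth 2–3 cm above the holdfast is preferable despite its poorer calibration.

**2. Does that concern apply to these plants?**

No. They were cleaned and are kept indoors in artificial seawater, so there is no supply of mussel larvae. The shoots can be gathered freely at each visit, and the tape will enclose only seaweed. Switching to the base would sacrifice precision for no benefit.

**3. How should she estimate mass?**

She should use the standard predictor, length L times maximum circumference C squared. With the spare plants, she fits ln(mass) = a + b ln(L × C²). Each quarter she measures the tagged plants with the same tape tension, applies the equation and back-transforms with a bias correction. Differences between successive estimates give each plant's net growth.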